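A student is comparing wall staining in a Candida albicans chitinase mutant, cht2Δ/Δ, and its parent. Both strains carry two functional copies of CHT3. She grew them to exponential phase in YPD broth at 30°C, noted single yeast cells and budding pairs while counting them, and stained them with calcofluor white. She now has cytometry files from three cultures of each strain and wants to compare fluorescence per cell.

**1. CHT3 is intact in both strains. Why does that matter?**

Cht3 is the chitinase whose loss leaves mothers and daughters joined in YPD broth. In a cht3Δ/Δ culture, several cells can pass the laser as one bright event, inflating the apparent signal per cell. Her mutant lacks a different chitinase, and the cells she saw while counting had separated normally.

**2. Should she grow the cells again under other conditions?**

No, her broth cultures are suitable. Growing strains on Winge agar at 30°C for 24 hours, restreaking for 14 hours, and harvesting into PBS is a way to obtain separate cells when Cht3 is missing. Here it would have nothing to correct, and changing the medium could alter the wall she wants to measure.

**3. How should she analyze the files?**

She should gate singlets as usual, by area versus width in forward and then side scatter, and confirm similar singlet fractions. She can then compare median fluorescence, treating each culture as one replicate, and report the medium and growth phase.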